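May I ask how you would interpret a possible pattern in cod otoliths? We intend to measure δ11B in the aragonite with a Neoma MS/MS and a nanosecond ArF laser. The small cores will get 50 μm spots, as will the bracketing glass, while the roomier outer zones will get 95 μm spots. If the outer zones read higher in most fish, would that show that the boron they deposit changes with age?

It would not, because your spot sizes could produce that pattern in a uniform otolith. On the Neoma MS/MS with your type of laser, carbonates read high in δ11B when their beam exceeds the glass beam, and only your outer zones would be measured that way. Since the cores limit your spot size, use 50 μm for cores, outer zones and glass, keeping fluence and repetition rate constant. Verify that a carbonate standard gives its accepted value under those conditions, then interpret only the contrast that remains.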